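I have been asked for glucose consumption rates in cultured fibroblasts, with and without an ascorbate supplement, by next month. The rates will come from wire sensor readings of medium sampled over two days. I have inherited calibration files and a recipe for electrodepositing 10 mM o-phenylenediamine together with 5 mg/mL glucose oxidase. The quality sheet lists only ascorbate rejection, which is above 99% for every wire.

My rates will only be meaningful if the current mostly comes from glucose, and that sheet cannot tell me whether it does. Films grown from such dilute monomer can seal well yet trap little active enzyme, despite the generous enzyme ratio. With a signal tens of times weaker, the small ascorbate leak matters tens of times more, and decaying supplement could pass for glucose consumption.

Before calculating anything, I will coat several wires using 300 mM monomer and 1 mg/mL enzyme, at +0.7 V versus saturated calomel for 15 minutes. That much enzyme should suffice. Reports conflict on the monomer effect, so I will test the inherited recipe alongside.

I will fit current density to J = Jmax/(1 + KM/[glucose]), watching for a low Jmax, and look for a glucose slope near 2% of the peroxide slope. The recipe with the lowest ascorbate-to-glucose current ratio at my medium's concentrations wins. Only then will I convert readings with [glucose] = KM × J/(Jmax − J) and fit consumption, recalibrating daily for drift.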